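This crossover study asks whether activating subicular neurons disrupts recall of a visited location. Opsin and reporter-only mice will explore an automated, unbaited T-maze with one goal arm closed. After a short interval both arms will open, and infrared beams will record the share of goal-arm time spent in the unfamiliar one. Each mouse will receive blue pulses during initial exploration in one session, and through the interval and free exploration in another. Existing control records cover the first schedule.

We will not apply the existing baseline to the second schedule, because delay-plus-test light can itself reduce opsin-free mice to chance. We will provisionally assume 50–55%. As evidence is sparse, we will pilot that schedule in tethered controls and proceed only if they clearly exceed 50%. Group size will be 16 × SD²/D², where D is the anticipated fraction lost times the pilot's margin above 50. Before comparing groups, we will test controls against chance within each schedule. If all groups are at chance, we will report assay failure and draw no conclusion about recall.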